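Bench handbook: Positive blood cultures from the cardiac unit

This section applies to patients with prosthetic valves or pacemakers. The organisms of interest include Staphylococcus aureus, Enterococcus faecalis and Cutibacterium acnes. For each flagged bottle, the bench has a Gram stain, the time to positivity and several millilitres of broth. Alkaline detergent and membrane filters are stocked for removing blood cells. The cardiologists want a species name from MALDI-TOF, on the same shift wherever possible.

1. **Decide the route by species.** If C. acnes is suspected, identify colonies from an anaerobic subculture of untreated broth. Filtering every bottle looks quicker, but the buffer reportedly lyses this organism despite its thick wall, and it is lost at the filter. No later extraction restores it. Milder lysis or detergent-free differential centrifugation requires its own validation.

2. **Qualify every important species.** Seed bottles containing blood, include Escherichia coli as a positive control, and confirm that colonies of each strain identify, which excludes a database gap. Wall type does not reliably predict tolerance. Evidence for the loss is limited and varies between laboratories, so our own check decides.

3. **Process compatible species.** Combine 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times and leave for two minutes at room temperature to break the blood cells. Filter, wash three times and spot in duplicate. Apply 0.5 µL of formic acid, dry, and apply 1 µL of matrix.

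4. **Investigate repeated failure.** Treat equal portions of a blood-free suspension with buffer or saline, filter both and compare spectra. Relative recovery is cells retained after buffer divided by cells retained after saline. Count by microscope, since dead but intact cells remain identifiable. If only the buffer portion fails, change the chemistry. Do not extend the exposure, which risks further loss.

5. **Inspect occasional failures.** A scant spot suggests poor biomass transfer. Haemoglobin peaks near 15, 7.5 and 3.7 kDa mean that washing was insufficient.

6. **Keep every subculture and audit agreement by species.** Mixed bottles usually give only one direct name, and plentiful successes with staphylococci can conceal that every C. acnes bottle was missed.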